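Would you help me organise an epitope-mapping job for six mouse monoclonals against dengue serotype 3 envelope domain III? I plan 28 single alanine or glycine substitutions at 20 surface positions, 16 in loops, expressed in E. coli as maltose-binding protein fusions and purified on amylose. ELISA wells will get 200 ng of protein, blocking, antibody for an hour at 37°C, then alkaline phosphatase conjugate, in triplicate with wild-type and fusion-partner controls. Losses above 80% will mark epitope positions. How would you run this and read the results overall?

I'd begin by purifying the wild type and mutants in the same way and checking concentration and integrity on a gel, so that 200 ng means a similar amount of full-length fusion. Titrate each antibody on wild type and choose a concentration just below saturation, since excess antibody can conceal a real loss of affinity.

Give each antibody its own set of plates. The 28 mutants, wild type and fusion-partner control take 90 wells in triplicate, leaving six for conjugate-only blanks. Read while colour development is linear, subtract the fusion-partner signal, and express each mutant as a percentage of wild type on that plate. Repeat on another day and arrange the results as a mutant-by-antibody table.

The main interpretive question is whether a substitution removes a contact or unfolds the domain. Surface substitutions, mostly in loops, are usually tolerated, and your six antibodies provide a check on one another. A mutant that loses one or two antibodies but binds the rest normally is present on the plate and, if those others recognise conformational epitopes, substantially folded. A mutant that loses all six should be left unassigned, because a shared contact and misfolding would look alike. Glycine changes deserve the closer look there, as they loosen the backbone more than alanine does.

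Then place the selective losses on a domain III structure. Residues belonging to one epitope should form a compact patch even when they are far apart in sequence. Partial losses beside that patch suggest its edge, while an unchanged signal only shows that the side chain is not essential under these conditions.

Overall, the design should work. Call reproducible, selective losses above 80% critical epitope positions, expect a few per antibody where your substitutions cover its site, and group antibodies with shared positions as recognising overlapping epitopes.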